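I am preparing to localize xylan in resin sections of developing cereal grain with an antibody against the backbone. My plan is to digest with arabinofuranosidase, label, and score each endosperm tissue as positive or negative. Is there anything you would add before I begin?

Add alkali before scoring anything negative. In oat, walls beneath the aleurone stay nearly blank after that enzyme but label strongly after NaOH, probably because it removes acetyl groups. Swell sections in 2 M urea for 30 minutes, wash, and pilot 0.1 M NaOH for 30–60 minutes at room temperature. Rinse until neutral, block and label. Score from the mildest treatment that gives a signal plateau on intact sections. The evidence is qualitative and comes from oat, so compare adjacent enzyme-only and buffer-only sections of your cereal at identical settings.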